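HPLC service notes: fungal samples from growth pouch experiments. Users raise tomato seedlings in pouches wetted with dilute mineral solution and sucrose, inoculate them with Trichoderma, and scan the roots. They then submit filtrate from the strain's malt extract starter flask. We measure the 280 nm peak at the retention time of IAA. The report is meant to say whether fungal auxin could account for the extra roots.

The filtrate comes from malt extract, whereas the roots meet the fungus in dilute mineral solution. Even a proven producer may release no detectable IAA in such a medium, despite added tryptophan.

1. Request parallel cultures in pouch solution and rich broth, each with and without 10 mM tryptophan. The former addresses the question, and the latter shows whether the strain can produce at all.
2. Extract them alongside uninoculated and IAA-spiked media, to expose background peaks and losses.
3. Require the peak to match the standard's UV spectrum and grow with tryptophan. Compounds can co-elute just as they co-migrate on TLC, where stain colour helps distinguish them. Confirm by mass spectrometry, since indoles often have similar spectra.
4. Treat DR5::GUS reporter seedlings with extract, solvent or IAA for 24 hours, because a plausible peak need not mean auxin activity.
5. Report each medium separately. When only broth is positive, write "capable of IAA production, but not detected in pouch solution". Avoid writing "IAA excluded", because pure cultures miss anything that living roots induce.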